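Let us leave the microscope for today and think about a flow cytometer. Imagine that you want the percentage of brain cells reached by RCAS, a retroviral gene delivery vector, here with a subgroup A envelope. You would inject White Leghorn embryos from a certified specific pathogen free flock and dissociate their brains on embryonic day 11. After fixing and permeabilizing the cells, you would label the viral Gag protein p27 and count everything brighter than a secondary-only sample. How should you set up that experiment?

Begin by screening uninjected embryos from that flock. In head sections from some certified White Leghorn flocks, uninjected tissue stains for the Gag proteins p27 and p19. If that signal survives dissociation, your cytometer will count it as infection, and a secondary-only gate will not remove it.

Take about eight uninjected day 11 embryos, because positive and negative embryos can share a flock. Cut 10 μm cryosections through the brain and stain every fifth with rabbit anti-p27 at 1:1000. Include known infected tissue and a secondary-only control. Adding p19 won't help, since the two appear together.

If nothing uninjected stains and the controls work, use Gag for results that recur across injected embryos. Keep uninjected samples in every run, and screen each new flock. Confirm tiny populations and one-off findings another way, because eight embryos miss a one-in-ten background about 40% of the time.

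If any embryo stains, move to a flock that passes, or validate another marker. For subgroup A, chicken anti-RSV A antiserum at 1:5000 works on tissue. Try it overnight at 4°C with fluorescent anti-chicken IgY, and include a secondary-only control, as embryos contain their own IgY. It must label infected tissue and spare Gag-positive patches in uninjected embryos. You would have to repeat that validation on the cytometer. Should it fail, try an in situ probe for the subgroup-specific region of the gp85 envelope gene, validated likewise, and count on sections.

A student asks, "Where does the Gag come from, then? Would we do something different if we knew?"

It probably comes from viral DNA inherited in the chicken genome, although that is an inference. The advice doesn't depend on it, because the screen looks directly at the staining that would mislead you. Neither genomic PCR for p27 nor testing amniotic fluid for virus predicts that staining. So cut the sections before you book the cytometer.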